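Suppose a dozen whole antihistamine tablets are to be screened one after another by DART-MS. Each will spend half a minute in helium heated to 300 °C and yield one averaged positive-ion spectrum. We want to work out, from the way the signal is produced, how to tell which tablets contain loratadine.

Hot gas releases molecules for ionisation, but it can also crack a bare tablet and carry debris into the interface. A spectrum then represents the present tablet plus leftovers, which can rival a tablet's own signal. Assigning loratadine correctly therefore requires an enclosure that passes analytes without fouling the instrument. A filter-paper cone does this, preventing visible contamination and heat damage, usually with reduced signal-to-noise. So fold a paper disc in half twice, clamp each tablet inside a fresh cone, align the tip with the gas axis, and measure between empty cones.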